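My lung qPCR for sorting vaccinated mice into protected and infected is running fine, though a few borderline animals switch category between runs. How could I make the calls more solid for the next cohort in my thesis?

Some switching near a cutoff is normal, especially at low copy numbers. I'd add an indeterminate category and fix the rules before the next cohort.

1. Establish your 95% detection limit with about 20 replicates per low dilution in naive lung extract, and use the variation around your cutoff to define the indeterminate band.
2. Standardise harvest day, lobe and input, homogenising thoroughly because infection is patchy.
3. Run triplicates with a shared calibrator on every plate, and call on normalised copies rather than raw Ct.
4. Re-extract indeterminate samples once, blinded, and settle them by culture or histology if possible. Save spare tissue for this.

Make log lung burden your primary outcome, since borderline mice may be partially protected, and show whether your conclusions hold with them counted either way.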